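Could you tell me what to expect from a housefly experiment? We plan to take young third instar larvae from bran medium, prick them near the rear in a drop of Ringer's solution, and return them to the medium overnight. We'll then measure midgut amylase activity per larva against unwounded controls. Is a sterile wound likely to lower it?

It might, but consider what else the needle could do. You're piercing a soft body held taut by its own fluid, and when such a body is opened, internal parts can be squeezed through the opening.

Early third instar Drosophila pricked in PBS regularly expel gut and fat body. I suspect your maggots could do the same in Ringer's, however deft you are. In that case I'd expect fewer survivors and perhaps lower activity from damaged midguts, which would resemble a regulated cut in digestion.

In Drosophila, puncturing under mineral oil keeps the organs inside. That is bench experience without a known cause, and it hasn't been established for houseflies, so try both liquids first. Work on stacked parafilm, increasing the 50 µL used for fruit flies until the puncture site is covered. Prick from the side, chill for ten minutes, and count protrusions then and survivors the next day. If oil leaves more larvae intact, wound under it, and hold controls and wounded animals alike in oil on ice for ten minutes before they go back to the bran.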